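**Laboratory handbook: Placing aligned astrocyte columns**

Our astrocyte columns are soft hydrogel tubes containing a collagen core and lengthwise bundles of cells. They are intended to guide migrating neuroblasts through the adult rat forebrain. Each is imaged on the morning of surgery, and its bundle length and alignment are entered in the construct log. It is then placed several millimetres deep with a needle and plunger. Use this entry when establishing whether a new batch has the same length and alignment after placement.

Always keep the needle tip closed until it reaches depth. Brain can enter an open bore of only 420 µm and shorten a soft construct against the plunger. Holding the plunger still during withdrawal cannot undo this, and flush loading puts the force directly on the construct.

1. **Cut a close-fitting sheath.** Polyurethane with a 559 µm bore and 686 µm outer diameter fits a 534 µm needle. Allow about 20 mm for a 12 mm insertion, leaving bare shaft above, so that it can be gripped and raised.
2. **Close one end with the electric bag sealer and trim the seal to 0.5 mm.** This barrier keeps tissue out.
3. **Slit the seal three times, parallel to the tube.** The slits release air during fitting and let the seal tear.
4. **Try sheaths in a gel phantom.** Adjust until they withstand insertion yet open on gentle pulling, because early opening removes the protection.
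5. **Load the column, deep end toward the tip, and add a sterile sheath.** Loading fixes its final orientation.
6. **Open the dura, descend fully and lock the needle.** It must not shift during the next step.
7. **Raise the sheath with forceps.** The tip splits the seal once there is no more tissue to cross.
8. **Withdraw needle and sheath while a separate arm immobilises the plunger.** This lays the column down without pushing it.
9. **Euthanise the first few animals immediately.** Any damage seen then is mechanical.
10. **Take slabs about 2 mm thick containing the entire track.** Thin sections may dislodge the core. Label for about a week per antibody step, clear, and image by confocal microscopy.
11. **Compare the bundles with the logged images.** A normal shell can hide collapsed contents.

The sheath widens the track by about 150 µm. Evidence is slight, qualitative and drawn from neuronal grafts, so complete steps 9 to 11 for each new material or size. Assess long-term persistence separately.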